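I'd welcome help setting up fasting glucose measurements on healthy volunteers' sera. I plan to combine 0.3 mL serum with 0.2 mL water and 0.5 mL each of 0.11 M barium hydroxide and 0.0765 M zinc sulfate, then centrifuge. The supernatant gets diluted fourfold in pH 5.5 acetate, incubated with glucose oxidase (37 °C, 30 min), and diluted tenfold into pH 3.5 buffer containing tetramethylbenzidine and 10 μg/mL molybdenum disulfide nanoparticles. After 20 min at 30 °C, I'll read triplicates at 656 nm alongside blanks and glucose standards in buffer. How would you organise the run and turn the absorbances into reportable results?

Let's follow the glucose through the tubes. We take 0.3 mL serum to 1.5 mL, then dilute fourfold, making twentyfold before the enzyme. A fasting value of 5 mM becomes 250 μM there, and about 25 μM in the colour reaction.

Can buffer standards fairly represent serum? Protein could coat the nanoparticles, and reductants could bleach the dye. However, barium and zinc precipitation removes protein and much of the interfering material while leaving glucose dissolved. A 10% error would need reductants equivalent to roughly 0.5 mM in serum, whereas ascorbate is only around 0.05 mM and urate is largely removed. With 200-fold overall dilution also protecting the catalyst, substantial bias is unlikely.

We should also consider the excess barium hydroxide. Ignoring serum's own buffering, it leaves at most about 6 mM base after the fourfold dilution. If we make the acetate 0.2 M, the pH rises by only about 0.1 to 0.2, which glucose oxidase tolerates well.

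So we can run this as planned with buffer calibration. We separate serum promptly after clotting and prepare the glucose stock ahead so its anomers equilibrate. Standards spanning 0 to 400 μM enter at the enzyme step, alongside diluted supernatants, a water blank taken through precipitation and a known control serum. We stagger additions so every tube gets 20 minutes of colour development. After subtracting the appropriate blanks, we fit the linear range and repeat any sample above it at greater dilution. Serum glucose in mmol/L is the fitted concentration in μM multiplied by 0.020 and by any extra dilution; the tenfold step cancels because the standards share it. Thus 250 μM is reported as 5.0 mmol/L, or 90 mg/dL, with its triplicate spread. We expect most volunteers to fall around 3.9 to 5.5 mmol/L.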